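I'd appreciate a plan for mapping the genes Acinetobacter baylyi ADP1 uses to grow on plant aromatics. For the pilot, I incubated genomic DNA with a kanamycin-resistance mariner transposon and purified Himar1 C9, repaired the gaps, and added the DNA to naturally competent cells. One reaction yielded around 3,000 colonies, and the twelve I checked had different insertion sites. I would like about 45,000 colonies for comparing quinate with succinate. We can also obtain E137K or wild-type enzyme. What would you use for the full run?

Stay with C9. Its activity can become a liability when cells must carry both its gene and the transposon on a replicating plasmid. Leaky expression may then destroy donors or kill cells throughout expansion, and E137K with tighter control can be the better choice. You supply the enzyme as purified protein, and transposition happens in a tube. Your cells have no donor to maintain, so a weaker enzyme would be expected simply to give fewer insertions.

1. Prepare enough high-molecular-weight genomic DNA for about 18 independent reactions. Fifteen would meet your target at the pilot yield, and the rest allow for variation.
2. Repeat the pilot's enzyme concentration, DNA amounts and incubation time. Include a reaction without enzyme to reveal background resistance.
3. Clean up the products and repair the junction gaps with polymerase and ligase, as before.
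4. Transform a separate batch of competent cells with each reaction. Include a no-DNA control, allow time for resistance to be expressed, and plate on kanamycin.
5. Count and harvest the colonies, keeping a sample from each reaction. Pool them in proportion to colony number and freeze aliquots in glycerol.
6. Sequence the transposon-chromosome junctions. Subsample reads to check that depth is adequate, then plot unique sites against reactions pooled. Make more reactions if the curve is still climbing steeply.
7. Grow at least three replicate cultures on each carbon source for a matched number of generations, starting with at least 100 cells per mutant.
8. Sequence the input and final populations, normalise the counts, and identify genes whose insertions are depleted specifically on quinate. Confirm the leading candidates with individual deletions.

Your pilot supports going straight to this larger run.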